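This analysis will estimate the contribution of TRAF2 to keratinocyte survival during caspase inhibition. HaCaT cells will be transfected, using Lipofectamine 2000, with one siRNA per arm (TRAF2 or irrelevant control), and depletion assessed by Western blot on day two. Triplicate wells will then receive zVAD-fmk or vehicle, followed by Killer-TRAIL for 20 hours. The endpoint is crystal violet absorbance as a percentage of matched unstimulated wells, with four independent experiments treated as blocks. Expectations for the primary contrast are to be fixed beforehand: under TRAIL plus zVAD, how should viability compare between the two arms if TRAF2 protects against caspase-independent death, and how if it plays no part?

Your contrast relies on the cells having a death route that survives caspase inhibition. The ligand-plus-zVAD approach comes from cells with working RIPK1, RIPK3 and MLKL, and many cultured lines lack RIPK3. In such a line, both arms would survive whatever TRAF2 normally does. HaCaT cells, however, express RIPK3 and can undergo necroptosis when its restraints are removed. They also adhere firmly while alive and wash off after dying, as crystal violet requires, and your matched unstimulated wells absorb most differences in growth or transfection toxicity.

With one siRNA, an unintended target could also alter survival. To mislead you, it would have to produce substantial TRAIL-dependent killing under zVAD, or cancel a real effect, and the blot would reveal neither. That is possible, but less likely than an on-target effect, since TRAF2 recruits the cIAPs that restrain RIPK1. A second sequence or a resistant rescue construct would secure the attribution without changing the predictions.

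If TRAF2 protects, expect lower viability in the TRAF2 arm than in the control arm under TRAIL plus zVAD, each expressed against its own zVAD-only wells. Controls should be largely rescued and depleted cells incompletely rescued, giving a negative TRAF2-minus-control difference across blocks. If it plays no part, zVAD should restore both arms to similar, probably near-complete viability, even if depletion increases killing by TRAIL alone.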